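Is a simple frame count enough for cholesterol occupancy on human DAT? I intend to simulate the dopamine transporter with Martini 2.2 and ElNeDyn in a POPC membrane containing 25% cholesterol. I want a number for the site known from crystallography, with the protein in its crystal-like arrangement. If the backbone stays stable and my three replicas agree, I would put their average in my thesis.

That average would be mislabeled as describing the crystal-like pocket. With Martini 2.2 and ElNeDyn, DAT's core-facing tyrosine Y274 swings into the membrane, and cholesterol binding at that site changes considerably. Replicas can agree while all sharing the flip.

Restrain Y274 inward throughout equilibration and production. Try a harmonic distance restraint between its outermost bead and a core backbone bead it faces, centered on the distance in your atomistic structure mapped to beads. Plot that distance to verify that it holds. Put both the restrained and unrestrained occupancies in your thesis.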